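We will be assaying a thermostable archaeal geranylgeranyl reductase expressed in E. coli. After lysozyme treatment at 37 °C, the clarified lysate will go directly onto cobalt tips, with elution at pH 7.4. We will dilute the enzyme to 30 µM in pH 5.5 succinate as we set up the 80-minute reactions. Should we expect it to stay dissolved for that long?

Moving a protein from neutral storage into acid does invite the question, since solubility in one buffer doesn't guarantee it in another. This reductase can largely precipitate at pH 5.5 and make good substrates seem inactive. However, that failure belongs to material enriched by heating the lysate, possibly through thermal damage or the host molecules that remain.

Your enzyme never goes above 37 °C, and the cobalt removes most host material. Prepared that way, it tolerates the shift without detectable precipitation, so expect it to stay dissolved. Carry on as planned, eluting at pH 7.4 and acidifying at setup with 100 mM succinate. Include 200 µM FAD and 500 µM substrate, start with 65 mM fresh dithionite, and incubate at 37 °C.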